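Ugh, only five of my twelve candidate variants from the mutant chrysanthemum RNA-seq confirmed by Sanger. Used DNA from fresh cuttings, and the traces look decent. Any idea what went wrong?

My best bet is that Sanger is missing real variants. Chrysanthemum is usually hexaploid, so one mutant copy gives only about 17% of the signal. In order, I'd consider:

1. The allele is too dilute, or your primers miss that copy. Compare mutant and parent traces for small peaks in both directions, and move any primers overlapping SNPs.

2. Some calls are artifacts, usually from mismapped gene copies. Drop those with poor mapping quality, support only at read ends or splice junctions, or variant reads in the parent.

3. The mutant is chimeric and the cuttings missed the mutated tissue, so test the original plant.

To separate these, sequence amplicons to a few thousand reads from the parent, original plant and cuttings, including one confirmed variant as a control. If all are negative, test the original cDNA for RNA-only changes.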